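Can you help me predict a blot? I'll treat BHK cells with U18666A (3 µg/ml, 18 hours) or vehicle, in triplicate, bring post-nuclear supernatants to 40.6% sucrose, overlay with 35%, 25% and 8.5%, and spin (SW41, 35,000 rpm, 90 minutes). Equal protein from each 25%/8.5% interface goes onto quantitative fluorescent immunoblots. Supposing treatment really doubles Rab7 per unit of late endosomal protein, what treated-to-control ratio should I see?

With equal protein loaded, the blot measures Rab7 per unit of protein at the collected interface. That tracks Rab7 per unit of late endosomal protein provided late endosomes make up a similar share of both fractions.

The first concern is that U18666A loads late endosomes with cholesterol and could change their buoyancy. In this step gradient, however, the 25%/8.5% interface collects membranes across a broad density range, roughly 1.03 to 1.10 g/ml. BHK late endosomes normally float there, and lipid-laden ones should remain light enough to rise through 25% sucrose while staying too dense to enter 8.5%. A modest change in recovery would also be cancelled by equal protein loading, unless it selected a subpopulation with very different Rab7 content.

The second concern is that treatment could bring other membranes into the fraction and dilute the Rab7. The observed ratio would be two multiplied by the ratio of treated to control purity. As an illustration, a fall in late endosomal share from 70% to 60% would give about 1.7, and purity would have to halve to hide the doubling. A change that large is unlikely, because the stored cholesterol accumulates chiefly in late endocytic compartments themselves. Early endosomes should still collect mainly at the 35%/25% interface, with heavier membranes and cytosolic Rab7 remaining lower in the tube.

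The expected treated-to-control ratio is therefore about 2, provided the bands are within the linear range of detection. Loading is best confirmed with a total protein stain, since a late endosomal marker such as LAMP1 could itself change with treatment.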